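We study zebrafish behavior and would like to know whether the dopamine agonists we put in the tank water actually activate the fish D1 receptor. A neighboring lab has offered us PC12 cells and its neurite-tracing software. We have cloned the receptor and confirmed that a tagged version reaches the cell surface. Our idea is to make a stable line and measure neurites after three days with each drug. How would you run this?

First find out whether an antagonist lowers outgrowth when you have added no agonist. Your host cells release dopamine. In the established PC12-derived D1 line, neurites form spontaneously despite stable selection, apparently for that reason. If your receptor behaves likewise, a simple drug versus vehicle comparison could wrongly suggest that the fish receptor is unresponsive.

Compare parental cells with receptor-expressing cells left untreated, given 10 µM SCH-23390, or given 10 µM reserpine. Extra neurites that both drugs suppress point to self-stimulation. If only SCH-23390 helps, consider incomplete depletion or ligand-independent signaling. Check that haloperidol lowers the background too, since antagonist affinities can differ between species.

If the cells are stimulating themselves, proceed as follows.

1. Establish and passage the line in 10 µM haloperidol to keep the receptor quiet. Use collagen I and RPMI supplemented with 10% horse serum, 5% fetal bovine serum and glutamine.
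2. Keep that block in place when seeding.
3. One day later, wash well so that no antagonist competes with your drugs.
4. Replace it with 10 µM reserpine for the whole incubation, vehicle wells included. This is essential, because it depletes the cells' dopamine once the receptor is exposed again.
5. Add your drugs, with 10 µM SKF81297 as a reference, and trace neurites after 48–72 hours.
6. Take length per cell with reserpine and drug, and subtract length per cell with reserpine and vehicle.

Optimize rinsing and any reserpine preincubation on a trial plate. Don't trust a negative until some agonist restores growth under reserpine, since sick cells also lack neurites. In the established line, that growth is inhibited by 10 µM U0126 but not 30 µM H89, which gives you a pathway check.

The evidence is limited to that one line at single doses, so these amounts are only starting points for a fish receptor.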